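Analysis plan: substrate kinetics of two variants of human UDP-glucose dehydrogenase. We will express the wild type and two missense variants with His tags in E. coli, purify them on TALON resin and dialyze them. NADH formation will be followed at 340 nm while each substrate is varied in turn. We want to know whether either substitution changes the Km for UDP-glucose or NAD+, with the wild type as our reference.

Rates from such preparations come from enzyme that is already inhibited. The human protein leaves E. coli with UDP-4-keto-xylose on about three quarters of its subunits, and salt washes and dialysis leave it there. This causes a lag and, through competition, roughly doubles the apparent Km for UDP-glucose. The apparent Km for NAD+ rises very roughly ten- to twentyfold, probably because the inhibited hexamer needs more NAD+ to become active. Our reference values would therefore be wrong before any comparison began.

We will wash each loaded column to baseline with 50 mM Na/K phosphate, pH 7.8, containing first 300 mM NaCl and 5 mM imidazole, then 1 M NaCl, then 10% glycerol. Next comes glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm nucleotide peak has passed. We will elute with 300 mM imidazole in the phosphate buffer and dialyze.

The NAD+ fits will allow for mild negative cooperativity, which the stripped wild type retains. Only constants from borate-washed protein will enter the comparison.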